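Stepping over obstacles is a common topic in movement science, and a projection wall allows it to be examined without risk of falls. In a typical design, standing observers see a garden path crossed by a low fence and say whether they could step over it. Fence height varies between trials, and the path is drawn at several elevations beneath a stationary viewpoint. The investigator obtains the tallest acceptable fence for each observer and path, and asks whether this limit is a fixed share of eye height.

The height that observers experience has to be measured. Subtracting path elevation from camera height presumes that they locate eye level at the vanishing point, yet they may locate it considerably higher or lower, and raise it as the ground rises. Their limits then change less than geometry predicts, even if they scale faithfully.

After the judgments, redisplay every path in random order with one standard fence, preserving stance and viewpoint. Each observer aligns a thin horizontal marker with their apparent eye level six to ten times per path, starting equally often from above and below. A blank display checks for general bias.

Let h be the distance on the wall from the foot of that path's fence to the average marker position. With the wall at distance d and the fence simulated at D, subjective eye height is H = hD/d. Divide each observer's limit by the corresponding H.

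Present this ratio next to the geometric one, with confidence intervals for within-observer changes. Support for subjective scaling is modest and comes from doorway judgments, so check whether either ratio actually stays constant for fences.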